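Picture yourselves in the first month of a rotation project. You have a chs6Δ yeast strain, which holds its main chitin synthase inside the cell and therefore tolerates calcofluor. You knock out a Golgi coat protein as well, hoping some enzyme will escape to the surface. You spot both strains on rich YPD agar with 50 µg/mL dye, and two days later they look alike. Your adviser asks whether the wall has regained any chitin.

You can't tell yet, because rich medium can hide a partial recovery. You'll be tempted to try 100 micrograms per milliliter, but then a trafficking mutant may die from unrelated weaknesses. So hold the dose at about 50 and move to synthetic complete medium. Buffer it to pH 7.0 with 70 millimolar potassium phosphate, or your dye precipitates. Look for dye-dependent inhibition relative to the parent. Few mutants underpin this advice, so first verify that a known weak suppressor responds and a mutant without extra chitin doesn't. Finally, assay the chitin itself.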